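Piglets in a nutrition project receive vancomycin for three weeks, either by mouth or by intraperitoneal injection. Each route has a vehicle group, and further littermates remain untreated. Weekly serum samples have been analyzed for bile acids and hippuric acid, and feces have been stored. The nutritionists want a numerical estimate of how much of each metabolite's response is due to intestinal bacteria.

A serum concentration arises from production, host processing and elimination. Bacteria make secondary bile acids and supply precursors that the host converts to hippuric acid. If these influences multiply, their logarithms add.

Accordingly, calculate log10(value / concurrent untreated median), fit treatment and day with piglet as a random effect, and contrast each route with its vehicle. With little absorption, the oral contrast is approximately M, the microbial effect. The injected contrast is S + fM, where S is the systemic effect and f is the fraction of the microbial effect that injection reproduces.

Injection isolates S only when f is zero. Otherwise, subtraction gives (1 − f)M − S. Even with negligible S, an f of one half hides half the microbial effect.

Renal clearance does not force f to zero. In rats, repeated intraperitoneal vancomycin can depress both kinds of marker, although the mechanism is unconfirmed and pigs may differ.

Hence measure fecal drug and community composition, and cluster the contrast t-values. If the routes cluster together and several secondary bile acids fall repeatedly, do not subtract. Check kidney markers too, since renal injury contributes to S.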